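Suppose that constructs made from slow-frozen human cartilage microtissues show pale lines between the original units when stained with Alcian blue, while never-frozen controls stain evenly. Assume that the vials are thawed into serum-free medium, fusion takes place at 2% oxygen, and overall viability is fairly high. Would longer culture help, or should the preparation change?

Change the thaw, because these glycosaminoglycan-poor seams do not remodel in culture. Direct entry into serum-free medium produces them and kills surface cells, a loss that whole-tissue viability masks. Passing through serum first restores viability to nearly 100% and improves staining. Start again with a new vial and all solutions at 37 °C. Wash 1 mL of thawed material in 10 mL of DMSO-free 90% serum, leave it five minutes in 50% and five in 10%, then wash into serum-free medium. Make this your standard thaw.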